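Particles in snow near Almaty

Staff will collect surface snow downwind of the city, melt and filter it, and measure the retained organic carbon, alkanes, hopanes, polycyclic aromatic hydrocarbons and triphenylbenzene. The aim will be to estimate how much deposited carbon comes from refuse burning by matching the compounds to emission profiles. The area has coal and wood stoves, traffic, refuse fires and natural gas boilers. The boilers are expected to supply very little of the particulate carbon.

1. List sources from the fuels actually burned, and include natural gas. A small source can strongly influence a chemical mass balance, the calculation that divides carbon among source profiles. In Kathmandu Valley winter air, excluding gas, which is assigned a percent or two of organic carbon, increases the garbage estimate by about half. This is not established for snow, but a comparable effect would substantially alter our refuse figure.

2. Subtract blanks and assign an uncertainty to each marker. Use compounds that stay on the particles during melting, because losses would distort the source patterns.

3. Fit the base model by uncertainty-weighted least squares. Each marker amount equals the sum of each source's carbon multiplied by its marker-to-carbon ratio. Save the contributions and their uncertainties for comparison.

4. Remove gas and fit the same samples again, changing nothing else. This is the essential step, since it isolates the effect of that one choice. Do it even with triphenylbenzene in the fit, because that garbage tracer does not prevent the Kathmandu shift.

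5. Subtract the base contribution from the new contribution for every source, and compare the differences with model uncertainty. Fit statistics are no substitute. In the Kathmandu models they barely change while garbage and coal both rise.

6. Record unassigned carbon, but do not use it to choose a winner. A model can assign more carbon without assigning it correctly.

7. Restore gas and replace the refuse and wood profiles one at a time. The resulting range shows how much profile choice matters, although it cannot identify the right profile.

8. Report the base result and the profile range, with no correction factor borrowed from another place. If the differences in step 5 exceed model uncertainty, report the result without gas beside it.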